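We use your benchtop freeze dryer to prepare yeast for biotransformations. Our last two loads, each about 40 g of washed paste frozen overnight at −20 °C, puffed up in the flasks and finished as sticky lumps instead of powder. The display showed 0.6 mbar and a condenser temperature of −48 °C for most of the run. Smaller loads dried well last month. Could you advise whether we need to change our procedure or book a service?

Change the procedure first. Puffing and stickiness mean that the paste thawed or collapsed during drying, and your success with smaller loads points to overloading or insufficient freezing. At 0.6 mbar, ice sits at about −25 °C or warmer, which leaves little margin for yeast paste.

For the next run:

- Halve the load and spread it no more than 5 to 10 mm thick, so that vapour escapes easily.
- Freeze at −80 °C or in dry ice, because paste can remain partly unfrozen at −20 °C.
- Defrost and drain the condenser, then let it cool fully and warm up the pump for 30 minutes.
- Attach flasks straight from the freezer, one at a time, letting the pressure recover to about 0.2 mbar or less between them. Allow 24 to 48 hours.

Before risking more yeast, run the dryer empty and dry. It should typically fall below 0.1 mbar within about 30 minutes. If it doesn't, clean and reseat the seals, check the drain and flask valves, and change the pump oil, if applicable. Book a service if it still fails that test or the condenser cannot reach its rated temperature, and send us the model number and readings.

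Check the activity of the sticky batches before using them, as it may have dropped.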